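Dear colleague,

When several things feed one measurement, naming it after one of them makes that one look too large.

A fluorescent probe for the lipid phosphatidylserine, for instance, lights up yeast vesicles that contain none. Nobody knows why. A mutant can therefore seem to retain plenty when almost none is exposed, unless you subtract the signal from a strain unable to make it.

Similarly, warm citric acid eats into iron oxide nanoparticles, releasing iron that barely heats in an alternating magnetic field. An iron assay counts it anyway, exaggerating particle mass, so the particles must be measured magnetically. Both totals include something besides their target, which brings me to your proposal.

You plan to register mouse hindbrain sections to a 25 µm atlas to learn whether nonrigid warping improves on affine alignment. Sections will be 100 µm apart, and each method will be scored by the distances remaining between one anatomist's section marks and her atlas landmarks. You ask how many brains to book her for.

Before counting brains, notice that your ruler has an error of its own, which enters every reading however many you take. Her misplacements are your dissolved iron. They could make both methods look poor and nearly alike, and you would conclude that warping is useless.

Though the evidence is thin, expert error here can be several times registration error, and marking twice won't reveal a spot she always gets wrong. Book her first for a simulated stack. Reslice the atlas obliquely at your spacing, distort it with saved transforms, and have her mark about twenty landmarks blind. Run both methods on it, and report annotator, algorithm and combined errors separately. Unlike the lipid background, her error shouldn't be subtracted, because the difference is noisy and real tissue differs. Add several real brains, and book more only if their distances clearly exceed her own error.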